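Read hastily, a normal touch response would tell you that activating a rat's spinal astrocytes, the cord's support cells, has no effect on pain. But if the activating drug was given under anesthesia, you may have lost a hypersensitivity that awake males develop, probably because it needs touch and movement in the first minutes.

You could likewise underrate seipin, a protein that assembles fat droplets. Yeast storing only steryl esters make few droplets at 30°C and hardly miss it. At 37°C they make more, and its absence becomes obvious. In each case, a quieter or milder condition hides what a more stimulating one reveals.

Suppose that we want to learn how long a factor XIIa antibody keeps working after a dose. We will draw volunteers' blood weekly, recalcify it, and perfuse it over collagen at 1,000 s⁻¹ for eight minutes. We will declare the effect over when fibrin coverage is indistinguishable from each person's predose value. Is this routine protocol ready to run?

Notice that our decision rests on finding no difference under minimal stimulation, which is just where differences shrink. Collagen is our anesthetized rat or cool culture. It yields so little fibrin that partial inhibition could vanish into noise, and we could declare the antibody spent weeks too early.

So we need a pilot first. Immobilised tissue factor, often treated as a control that ignores factor XIIa, can give inhibition more fibrin to remove. Why is unsettled, and labs don't all agree, so check it with undosed blood. Add a downstream collagen spot overlaid with about 500 pM tissue factor, and titrate until fibrin appears mostly in the second half of the run. Spike in corn trypsin inhibitor at 40 µg/mL, and separately a range of antibody doses. If coverage falls clearly, fix that coating as the primary surface for every visit, and report absolute changes from predose.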